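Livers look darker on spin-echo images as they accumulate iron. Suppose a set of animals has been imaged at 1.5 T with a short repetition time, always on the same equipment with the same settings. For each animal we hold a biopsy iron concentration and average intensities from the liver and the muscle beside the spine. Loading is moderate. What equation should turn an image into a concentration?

Regress ln(biopsy iron) on the liver mean alone. To see why, write that mean as S = gL and the muscle mean as M = gm, where g is scanner scaling and L and m are the tissue signals.

At a given iron level, small independent fluctuations add as squared coefficients of variation:

CV²(S) ≈ CV²(L) + CV²(g).

The tempting ratio S/M equals L/m, so:

CV²(S/M) ≈ CV²(L) + CV²(m).

Division thus swaps scanner variation for muscle variation, and pays only if muscle is the steadier of the two. Fixed settings make CV(g) small, so the swap tends to lose, particularly at short TR and below about 34 mg/g. Near TR 1200 ms it may win narrowly.

Empirically, log iron falls roughly linearly with signal, giving ln(iron) = a + bS and hence iron = exp(a + bS). Because b absorbs g, altering the gain, coil, scaling or scanner breaks the calibration.

Experimental support is sparse, so compare both predictors' errors on animals withheld from your fit.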